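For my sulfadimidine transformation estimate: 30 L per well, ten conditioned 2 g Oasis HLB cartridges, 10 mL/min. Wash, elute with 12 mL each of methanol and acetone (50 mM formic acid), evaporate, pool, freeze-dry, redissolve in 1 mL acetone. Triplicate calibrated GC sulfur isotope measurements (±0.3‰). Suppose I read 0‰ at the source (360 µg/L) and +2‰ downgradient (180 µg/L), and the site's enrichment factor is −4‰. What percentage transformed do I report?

The Rayleigh relation gives the fraction remaining as f ≈ exp(Δδ/ε) = exp(2/−4) = 0.61, so about 39% has been transformed.

Could extraction have created the shift? Each cartridge receives 3 L and at most about 1 mg of sulfadimidine on 2 g of sorbent, which is a modest load. Sorption and solvent evaporation should barely fractionate sulfur in a molecule this large, and both wells receive the same treatment. A 2‰ difference from the workup is implausible.

Errors of ±0.3‰ per well combine to about ±0.4‰ on the difference, giving roughly 33 to 45% transformation, before any uncertainty in the enrichment factor.

The concentration falls by 50%, but that includes dilution and sorption. Transformation alone would leave about 218 µg/L, and a further reduction of roughly 18% by those processes would give the observed 180 µg/L, so the measurements are compatible.

I should report about 39% transformed between the source and the downgradient well, with an analytical uncertainty of roughly ±6 percentage points.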